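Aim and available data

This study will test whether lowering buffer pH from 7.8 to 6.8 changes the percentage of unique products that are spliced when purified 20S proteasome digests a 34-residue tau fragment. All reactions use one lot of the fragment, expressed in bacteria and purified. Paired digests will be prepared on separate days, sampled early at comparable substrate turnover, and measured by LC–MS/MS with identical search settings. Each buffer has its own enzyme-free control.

We will compare overall percentages directly. Separating end-containing from internal products matters when substrate lengths differ or peptides stand in for proteins, because short substrates favor the more frequently spliced end-containing class. Our question concerns one fragment, identical in both arms. Because it is expressed, screening for chemical synthesis errors that resemble splices after digestion is also unnecessary. After subtracting control identifications, we will calculate spliced products as a percentage of all unique products per digest, and report the mean paired difference with its 95% confidence interval.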